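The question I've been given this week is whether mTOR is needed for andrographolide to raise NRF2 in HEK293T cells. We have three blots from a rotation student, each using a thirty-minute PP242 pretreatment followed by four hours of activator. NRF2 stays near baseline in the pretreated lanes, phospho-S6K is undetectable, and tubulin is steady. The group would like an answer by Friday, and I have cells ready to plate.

My instinct is to say yes, since an unstable protein should suffer when translation slows. But all three blots rely on one compound, and a side activity would show up every time. PP242 can eliminate induction in this line while Torin1, rapamycin and starvation spare it. That observation has little evidence behind it and isn't consistent among labs, so I need to try it with andrographolide.

I'll plate ten wells per replicate, covering vehicle, PP242, Torin1, rapamycin and starvation for serum and amino acids, each with and without activator. Torin1 starts at 250 nM and rapamycin at 20 nM. Above all, Torin1 and PP242 must be titrated to comparable losses of phospho-S6K and phospho-4E-BP1, or a disagreement could simply reflect dose.

My readout is the activator-dependent gain in NRF2/tubulin, tested directly against the gain under vehicle. If PP242 alone removes it, I'll report a likely off-target action. If Torin1 also does, I'll call mTOR plausible, pending genetics. MG-132 experiments to locate the affected step come afterward.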